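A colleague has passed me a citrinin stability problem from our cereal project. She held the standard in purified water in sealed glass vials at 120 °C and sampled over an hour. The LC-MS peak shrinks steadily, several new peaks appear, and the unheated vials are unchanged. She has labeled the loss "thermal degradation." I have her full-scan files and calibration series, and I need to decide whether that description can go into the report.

Disappearing citrinin needs extra care when it has been heated with starch, because some may be covalently bound. Testing that takes real starch, α-amylase and a search for decarboxylated conjugates such as m/z 369.154, since methyl glucoside can give a false negative. These vials held only citrinin and water, though. There was no carbohydrate to bind to and there is nothing to digest, so an ordinary stability analysis will do.

I'll quantify citrinin at m/z 251.091 against her calibration series and divide each result by the unheated value. I'll confirm that the check standards stayed steady through the run, then plot the logarithm of the remaining fraction against time. If it is linear, the negative slope gives k, and the half-life is ln 2/k.

I'll also check the new peaks for decarboxycitrinin at 207.102, requiring a retention time distinct from citrinin's to exclude an in-source fragment. Her description can stand, with the rate stated as applying to water at 120 °C.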